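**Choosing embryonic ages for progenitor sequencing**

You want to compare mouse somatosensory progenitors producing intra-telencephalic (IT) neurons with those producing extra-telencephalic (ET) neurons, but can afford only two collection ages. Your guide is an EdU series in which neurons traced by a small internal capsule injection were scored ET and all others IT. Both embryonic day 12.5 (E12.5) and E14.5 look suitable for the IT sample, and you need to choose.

**Likely cause.** The early IT peak probably comes from the scoring rule. Small capsule injections chiefly label E13.5-born neurons. The missed E12.5 cohort also lacks callosal labeling and may be a TLE4-positive layer 6 population. Sequencing that age as "IT" would build a reversed birth order into your gene lists.

**Remedy.** Rebuild the curve with a positive IT label.

1. On postnatal day 5, before major pruning, saturate the corpus callosum with 0.5% fluorescent cholera toxin B, using about 460 nl at each of two sites.
2. Examine the opposite cortex on day 10. Require labeling in most upper-layer neurons and around 30% of layers 5B and 6.
3. For each age and layer, divide tracer-positive EdU-labeled excitatory neurons by all EdU-labeled excitatory neurons.
4. Keep cells unlabeled by either route separate and test TLE4, since deep-layer filling may be incomplete.

**Decision.** Expect to choose E13.5 for ET production and E14.5 for IT production. Neither sample will be pure, and expression differences will also reflect age.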